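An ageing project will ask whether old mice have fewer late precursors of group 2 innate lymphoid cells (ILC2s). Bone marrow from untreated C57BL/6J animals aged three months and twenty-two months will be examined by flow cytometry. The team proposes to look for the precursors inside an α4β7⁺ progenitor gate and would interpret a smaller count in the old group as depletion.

Which detail would catch a specialist's eye?

The two ages will share an α4β7⁺ gate. In resting adult C57BL/6J marrow, as in the three-month group, late precursors show little α4β7 and that gate undercounts them. This cannot be assumed at twenty-two months. If it holds, old mice will be undercounted too, and any shift in brightness with age could pass for a change in number.

How should the cells be identified?

Measure α4β7 without selecting on it. Count live, single, lineage-negative CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells, first rechecking that ST2 and IL18Rα resolve populations in old marrow. Use ST2 to remove ILC2s, since in ordinary adult marrow of this strain about a twentieth of ST2⁺ ILC2s escape CD25 exclusion.

How can the team see what its original gate would lose?

Stain a few mice of each age, setting background with single-antibody omissions. Confirm bright α4β7 on the younger group's PD-1⁺ IL17RB⁻ uncommitted progenitors, repairing the stain if necessary. Count late precursors with and without the gate, and base the age comparison on the counts without it.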